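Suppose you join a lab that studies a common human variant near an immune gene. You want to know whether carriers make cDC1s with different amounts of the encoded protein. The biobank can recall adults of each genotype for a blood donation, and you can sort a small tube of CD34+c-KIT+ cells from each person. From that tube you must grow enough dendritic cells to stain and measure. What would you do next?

Your first instinct is probably to expand them in cytokines and then differentiate them on OP9 plus OP9-hDLL1, as people do with cord blood. But these donors were never mobilized. Their progenitors may just sit there without feeders, and OP9-only stroma supports them poorly.

So go straight from the sorter to a different feeder layer. A day earlier, put 2,250 irradiated human bone marrow mesenchymal stromal cells and 750 irradiated OP9-hDLL1 into each round-bottom well. Remember that ratio, three to one. Add a thousand progenitors with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF, change half the medium weekly, and wait two to three weeks.

What do you gain? Think of a hundred cells out for each one in, about ten times the OP9 mixture's live harvest, with a bigger slice looking like cDC1s. You must still gate them, because other cell types grow too.

The evidence is thin, though, and labs don't all agree. Try both feeder combinations yourself, and count the XCR1+CLEC9A+ cells, before you recall those volunteers.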